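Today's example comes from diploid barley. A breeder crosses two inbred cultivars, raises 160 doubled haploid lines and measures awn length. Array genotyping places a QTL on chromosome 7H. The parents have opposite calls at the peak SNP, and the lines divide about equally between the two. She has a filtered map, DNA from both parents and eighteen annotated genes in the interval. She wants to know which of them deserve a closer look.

Can she take those two calls as two alleles? Think about when she could not. In an allopolyploid, a stretch of one subgenome can be overwritten by its counterpart from the other. A probe may then read the surviving homoeologue, apparently reporting an allele at a locus that one parent no longer has. Even the segregation looks perfect. With such a crop, you would first recover the discarded markers and sequence an amplicon common to both subgenomes.

But look at her plant. It is diploid. There is no second subgenome to supply a replacement, and no homoeologous pair for that amplicon to distinguish.

So she goes straight ahead. She uses the recombinant lines to set the limits of the interval, amplifies the candidate genes from each parent and compares their sequences. She looks for premature stops, frameshifts, altered splice sites and promoter differences, and measures expression in developing awns. That gives her a ranked list. To show that the top gene really controls awn length, she will need a functional test, such as examining mutants.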